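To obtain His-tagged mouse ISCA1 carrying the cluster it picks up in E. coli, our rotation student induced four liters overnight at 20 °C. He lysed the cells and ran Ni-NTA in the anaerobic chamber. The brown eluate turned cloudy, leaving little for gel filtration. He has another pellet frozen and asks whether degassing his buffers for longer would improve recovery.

Stricter oxygen exclusion may not help. Unlike ISCA2, this protein can precipitate anaerobically yet stay soluble and almost fully loaded in air. Experience varies between labs, so he should check by dividing his pellet between chamber and bench, keeping both cold in the same buffers.

UV-visible spectra come first, because air can change a retained cluster's type or binding site. Matching spectra let him choose by recovery of soluble holoprotein, while differing spectra favor the chamber. If only the bench sample survives, he should verify cluster type independently, for example by whole-cell Mössbauer. Transfer assays stay anaerobic regardless.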